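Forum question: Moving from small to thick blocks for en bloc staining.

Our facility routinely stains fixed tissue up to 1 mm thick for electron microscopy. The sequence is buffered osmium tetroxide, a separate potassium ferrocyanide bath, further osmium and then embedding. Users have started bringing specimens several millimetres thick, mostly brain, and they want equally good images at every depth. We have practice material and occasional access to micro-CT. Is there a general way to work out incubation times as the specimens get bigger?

Best answer: You can calculate the osmium time, but ferrocyanide must be timed separately. It can pull osmium out of the outer tissue while the interior remains untreated. Too brief a soak leaves gradients, and a very long one at room temperature can reduce a specimen to fragments.

Look first for a validated protocol matching your specimen, and follow it completely, later osmium included. One for whole mouse brains uses long rinses and 48–72 hours of ferrocyanide at 4 °C, and those hours should not be transferred to room temperature. On the bench, 17–22 hours followed by more osmium can serve 2 mm brain blocks well, although some labs see damage after about 12. Why they differ is unknown.

If nothing matches, use your practice material.

1. Osmicate it and check that the stain reaches the middle. Time grows roughly with depth squared, and a 4 mm brain punch requires around 22 hours in buffered 2% OsO4 at room temperature.
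2. Move matched pieces to buffered 2.5% ferrocyanide at room temperature. Withdraw them at, for instance, 90 minutes and 6, 12, 18 and 24 hours, and give them all the same further osmium and processing.
3. When the scanner is free, hold one piece still in a sealed vial of ferrocyanide and collect a projection every minute or so. After correcting for illumination and the bath, graph absorption over depth and time.
4. Record specimen height as well. A 2% contraction along every axis looks like about 6% more stain.
5. Make the decision from electron micrographs of edge and core, since dense tissue can still have poor membrane contrast. Shorten the bath if the rim or vessel surroundings fade or the surface crumbles. Lengthen it if the core lacks contrast. Use the shortest adequate time.

Should every duration fail, each fallback has a drawback. Premixed osmium and ferrocyanide leave a dense subsurface band and reduce height by roughly 5%. Adding 6–11% formamide evens the stain but increases height by about 10–15%. Separate 2.5% ferricyanide seems to avoid washout, but you would need to test its contrast. This guidance rests on limited work in brain, so repeat the check for other tissues.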